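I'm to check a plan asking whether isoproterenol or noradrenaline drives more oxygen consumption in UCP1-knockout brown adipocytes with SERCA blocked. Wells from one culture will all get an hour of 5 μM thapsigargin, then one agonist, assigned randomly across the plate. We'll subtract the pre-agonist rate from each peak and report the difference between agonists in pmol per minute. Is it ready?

Edge effects are the obvious worry, but random assignment keeps them from systematically favouring either agonist.

More interesting is that my baseline follows a drug, and a lifted baseline shortens any rise measured from it. Thapsigargin can raise resting respiration without moving the peak, faking inhibition against vehicle wells. A test of SERCA dependence would therefore need the pre-drug rate.

That lift may well happen here. But both groups get identical pretreatment, so I'm subtracting the same average amount from each, and it cancels in their difference. What remains is the gap between the peaks, which is exactly what we want. I'll run it as written and report that difference with its uncertainty.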